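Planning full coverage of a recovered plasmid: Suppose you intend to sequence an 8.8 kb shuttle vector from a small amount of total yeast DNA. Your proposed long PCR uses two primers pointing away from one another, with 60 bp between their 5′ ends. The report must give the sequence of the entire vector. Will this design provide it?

Those 60 bp will never be amplified, and both binding sites will simply read as primer. Add an inward-facing pair spanning about 130 bp and use PrimeSTAR GXL. On 8–11 kb circles, this gives a short band together with a long one containing the complete circle plus the overlap, with no gap. Detection of variants under the primers remains unproven, so verify important calls there separately. Try both pairs on a template dilution series, and if the inward pair yields a band near 8.9 kb, gel-purify and sequence it.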